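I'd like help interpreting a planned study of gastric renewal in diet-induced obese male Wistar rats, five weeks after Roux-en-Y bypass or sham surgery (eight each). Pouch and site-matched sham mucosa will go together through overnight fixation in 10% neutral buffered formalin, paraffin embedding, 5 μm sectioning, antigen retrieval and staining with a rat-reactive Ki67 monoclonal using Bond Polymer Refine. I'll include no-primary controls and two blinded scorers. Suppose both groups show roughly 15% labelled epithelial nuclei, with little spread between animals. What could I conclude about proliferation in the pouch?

Ki67 marks nuclei in the active phases of the cell cycle, so your index estimates the fraction of epithelial cells that are cycling. A value around 15% is plausible for gastric mucosa, where proliferation is concentrated in the isthmus and neck of the glands.

Could poor fixation, retrieval or antibody binding be hiding proliferation in the pouch? That would tend to give blank, faint or patchy sections, with low or erratic counts. In your scenario, the pouches contain plenty of labelled nuclei, which shows that the stain works in that very tissue. To conceal a real increase, a partial failure would have to affect only the bypass specimens and bring all eight down to almost exactly the sham value. With both groups processed together, that is implausible. The no-primary controls cover background from the detection system, while site matching and blinded scoring make the comparison fair.

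The small spread also makes the similarity informative, because eight animals per group should then reveal a substantial shift. Report the difference with its confidence interval, using the rat as the unit, to show how small a change remains possible.

You could conclude that the pouch epithelium is still actively proliferating five weeks after bypass, with about the same proportion of cycling cells as the corresponding sham mucosa and no evidence of an appreciable increase or decrease at that time.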